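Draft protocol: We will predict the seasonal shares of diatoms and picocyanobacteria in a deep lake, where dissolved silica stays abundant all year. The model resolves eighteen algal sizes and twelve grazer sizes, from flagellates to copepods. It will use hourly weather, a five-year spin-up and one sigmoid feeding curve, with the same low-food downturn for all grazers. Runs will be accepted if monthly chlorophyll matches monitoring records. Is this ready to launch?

Comments: Silica exhaustion is the usual concern in predicting diatoms, but this lake has plenty throughout the year.

My concern is that very different consumers all ease off at the same food level, while success is judged on a total. Such blanket protection probably benefits whichever prey already gathers nutrients best, and a sum cannot reveal who has benefited.

Here the flagellates may relax their grazing too early, leaving picocyanobacteria to take phosphorus from diatoms. You could then accept a run that badly understates the diatom share. In a marine upwelling model, a shared refuge can put diatoms last despite believable chlorophyll, whereas thresholds increasing with grazer volume let them lead at the coast. That scaling lacks experimental confirmation, and for a lake the problem is only a suspicion, so test it before launching.

1. For each grazer, calculate F, its total prey biomass weighted by size preference.
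2. Set T = a·V^0.27 mmol C/m³, where V is grazer volume in µm³, and let X = max(F − T, 0).
3. Use specific ingestion gmax·X/(X + k)·(1 − exp(−ΛX)), with maximum rate gmax, half-saturation constant k and Λ = 1 m³/mmol C.
4. Run a = 0.012, a = 0.025 and a shared threshold, changing nothing else.
5. Accept a version on seasonal group biomass and the lake's zooplankton-to-phytoplankton carbon ratio. If the suspicion holds, scaling should raise the diatom share.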